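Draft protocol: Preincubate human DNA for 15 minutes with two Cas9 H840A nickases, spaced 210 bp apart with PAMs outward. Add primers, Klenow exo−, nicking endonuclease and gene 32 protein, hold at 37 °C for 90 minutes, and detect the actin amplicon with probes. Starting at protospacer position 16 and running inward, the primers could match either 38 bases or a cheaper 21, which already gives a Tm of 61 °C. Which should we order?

Comments: That Tm assumes a complete binding site, yet the site must be copied from DNA with a protein clamped on it. Where synthesis halts at a bound protein, a later primer can use only the sequence made before the halt.

Here Cas9 probably stays in place and stops Klenow at the far protospacer's inner edge. Both designs then lose their 16 flap-binding bases on the new strand. The longer keeps 22, while the shorter keeps five, in a duplex further weakened by gene 32 protein. Expect the cheaper pair to start linear copying but fail to amplify exponentially. Order the longer pair, after these checks:

1. Keep the 5′ nicking tail and the segment covering positions 16 to 1. Its Tm needs little tuning, since 40–56 °C works.
2. Draw each first-round strand ending at the opposite protospacer's inner edge, and mark the 3′ overhang that can still pair with it.
3. Calculate the nearest-neighbor Tm of that overhang alone, and lengthen it as needed to exceed 50 °C.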